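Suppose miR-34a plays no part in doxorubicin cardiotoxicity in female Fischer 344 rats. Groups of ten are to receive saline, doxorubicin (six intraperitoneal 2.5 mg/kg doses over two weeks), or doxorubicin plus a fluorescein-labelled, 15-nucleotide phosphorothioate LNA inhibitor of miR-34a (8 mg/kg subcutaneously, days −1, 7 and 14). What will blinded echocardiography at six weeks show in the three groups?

Let's follow the doxorubicin first. It leaves the peritoneum, passes partly through the liver, and distributes into tissues, including the heart. A cumulative 15 mg/kg is a standard cardiotoxic dose in rats, so we expect injury by six weeks. If miR-34a is irrelevant, the inhibitor can change that only by another route.

Could it intercept the drug, given that doxorubicin binds nucleic acids? Each oligonucleotide dose is roughly 1.5 µmol/kg, or about 4.5 in total, against roughly 26 µmol/kg of doxorubicin. Those amounts are not wildly different, but the two enter at separate sites and mostly on different days. The oligonucleotide binds plasma proteins and soon settles mainly in kidney and liver. A short single strand is also a poor intercalation target beside the animal's vastly larger pool of duplex DNA. We should lose very little drug that way.

Could the chemistry itself affect the heart? Phosphorothioate LNAs can cause inflammation or liver and kidney injury, which might alter drug clearance or cardiac loading, and we have no scrambled arm to measure that. But shifting ejection fraction appreciably would take substantial toxicity or an unexpected protective action. Three weekly doses of 8 mg/kg are a modest exposure, the last comes about four weeks before imaging, and the fluorescein adds little. A large effect is unlikely.

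Finally, only survivors reach the scan. Losing the sickest rats could understate the damage, but should do so similarly in both doxorubicin groups.

We therefore expect normal function in the saline group, and reduced ejection fraction and fractional shortening in both doxorubicin groups, with larger end-systolic dimensions and probably impaired diastolic filling. The inhibitor group should look about the same as doxorubicin alone, with no meaningful rescue.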